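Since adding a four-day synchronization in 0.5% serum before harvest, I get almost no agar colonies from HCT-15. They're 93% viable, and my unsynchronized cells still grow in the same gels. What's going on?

Most likely it's the starvation itself. Several days in low serum can leave cells alive but barely able to form agar colonies, and full serum in the gel won't necessarily rescue them. The 93% only tells you their membranes were intact at harvest, and your unsynchronized control largely clears the gels.

I'd shorten the starvation to 24 hours, or 48 at most, and harvest at 50 to 70% confluence. If you need all four days, try returning the cells to 10% serum on plastic for about 24 hours before embedding, accepting that this costs you the arrest. How quickly the suppression sets in or wears off is uncertain, so test either fix as below.

The next possibility is crowding. HCT-15 may keep dividing in low serum, so by day four they could be confluent and in spent medium. Seeding more thinly and changing the medium on day two would fix that. Third, starved cells may cope worse with harvesting, so keep trypsinization short, neutralize with full medium rather than the 0.5%, and embed promptly at 37 to 40°C. Check too that the cells aren't going into the top layer in low-serum medium, which would lower its final FBS.

To separate these, embed unsynchronized cells alongside cells starved for one, two and four days, plus a four-day group given recovery, all at matched confluence. Seed 300 to 500 from each on plastic as well. Colonies on plastic but not in agar point to a problem restarting in suspension, while failure in both means broader loss of clonogenicity. If the four-day group now works, crowding was the culprit. Keep your existing plates another week or two, because small clusters may just be running late.

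It's also worth checking DNA content by flow to see whether you're achieving synchrony at all. If you need a defined phase at plating, a double thymidine block (2 mM) in full serum is an alternative, with its own colony control. Otherwise I'd drop the step, since synchrony fades within a few divisions. If you keep it and compare treatments, run both starved and full-serum untreated controls, because a suppressed baseline can make preserved growth look like a gain.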